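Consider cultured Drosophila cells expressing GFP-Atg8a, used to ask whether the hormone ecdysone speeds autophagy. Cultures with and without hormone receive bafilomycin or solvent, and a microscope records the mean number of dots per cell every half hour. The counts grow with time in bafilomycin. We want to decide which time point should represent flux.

Counts combine autophagic structures with other labeled objects. Subtracting solvent from drug therefore gives Δ(t) = A(t) + N(t), the autophagic and nonautophagic changes. Wild type reveals only the sum, however linear it looks.

In matched autophagy-null cells with the same reporter, A vanishes, leaving their own N. Run them alongside under both hormone conditions.

Detection requires t ≥ t₁, when lysosomes are impaired and wild-type Δ is reproducibly positive. Specificity requires t < t₂, when null Δ leaves zero. Hence choose and verify one time satisfying t₁ ≤ t < t₂, even with inhibition unfinished.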